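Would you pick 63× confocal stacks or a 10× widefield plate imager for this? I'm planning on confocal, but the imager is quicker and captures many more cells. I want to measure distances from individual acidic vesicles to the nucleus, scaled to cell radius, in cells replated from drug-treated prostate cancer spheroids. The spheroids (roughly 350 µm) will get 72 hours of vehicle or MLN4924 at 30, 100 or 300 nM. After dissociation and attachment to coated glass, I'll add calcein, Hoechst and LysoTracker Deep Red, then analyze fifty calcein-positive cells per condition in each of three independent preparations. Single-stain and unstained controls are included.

Once one of your cells settles on the glass, its acidic vesicles will mostly be a micron or less across, with many crowded beside the nucleus. A typical 10× objective resolves roughly a micron in the far red and merges the whole thickness of the cell. Neighboring vesicles would become one patch, and a vesicle above the nucleus would seem to be inside it. Capturing more cells cannot recover those distances.

Before reaching the microscope, though, that cell is pulled from its neighbors, rounds up, and gradually spreads again. Its vesicles move throughout, and if the drug is absent, neddylation can begin to recover. Badly damaged cells may never attach. That would undermine a claim about vesicle positions inside the spheroid, but you are asking about replated cells, so attached survivors are the appropriate population. Calcein excludes dead cells and supplies the outline you need.

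MLN4924 can also enlarge cells, which would lengthen raw distances without any change in transport. Your scaling to radius addresses overall size, and stacks show the nuclear surface and cell height, so a swollen nucleus or rounder cell will be visible in the data you already collect. The three dyes are well separated spectrally, and your controls cover bleed-through and autofluorescence.

Then the cell waits its turn, and here the slower instrument does carry a risk. Fifty stacks could take an hour or more. If all four conditions are plated and stained together, the last gets hours of extra spreading, drug recovery and LysoTracker exposure. Imaged in dose order, that drift could resemble a dose response, although scheduling alone is enough to prevent it.

As for numbers, fifty cells should give a reasonable estimate for each condition within a preparation. Your inference rests on three independent preparations, and thousands of extra cells would still leave you with three.

Stay with the 63× confocal stacks, and stagger the dishes so that each condition is imaged at the same interval after plating and staining.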